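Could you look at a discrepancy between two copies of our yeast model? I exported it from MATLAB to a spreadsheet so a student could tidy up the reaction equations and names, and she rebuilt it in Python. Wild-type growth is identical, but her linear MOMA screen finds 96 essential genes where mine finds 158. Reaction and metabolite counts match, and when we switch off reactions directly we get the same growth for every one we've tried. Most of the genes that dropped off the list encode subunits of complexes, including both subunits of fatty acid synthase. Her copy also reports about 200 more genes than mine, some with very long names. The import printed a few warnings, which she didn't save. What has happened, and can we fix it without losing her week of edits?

The gene rules were almost certainly mangled in the round trip, and her edits are recoverable. Most likely the "and" operators or their surrounding spaces were altered, so a rule such as "FAS1 and FAS2" became one long gene name. Deleting either real subunit then does nothing. That explains the extra genes and missing essentials, while reaction knockouts still agree because they bypass the rules.

1. Save her version, then print the fatty acid synthase rule and its associated genes in both copies. One fused name confirms it. Rerun the import to recover the warnings too.
2. Export your original as SBML with writeCbModel and load it with read_sbml_model.
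3. Match reactions by ID. If she changed those, use the spreadsheet or stoichiometry to map them, checking duplicates by hand.
4. Copy each original gene_reaction_rule onto her matching reaction, which leaves her names and equations intact. Reapply any deliberate rule changes.
5. Remove the leftover genes with no reactions using cobra.manipulation.remove_genes.
6. Check that the gene sets match and each deletion disables the same reactions, then rerun the screen.

You should get your 158 back. If a few still differ, use the same wild-type reference fluxes and growth cutoff, bearing in mind that linear MOMA can have tied solutions. Then check whether she multiplied any equations through by a constant, which rescales their fluxes and changes their weight in MOMA. In future, exchange SBML and apply spreadsheet edits by reaction ID.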